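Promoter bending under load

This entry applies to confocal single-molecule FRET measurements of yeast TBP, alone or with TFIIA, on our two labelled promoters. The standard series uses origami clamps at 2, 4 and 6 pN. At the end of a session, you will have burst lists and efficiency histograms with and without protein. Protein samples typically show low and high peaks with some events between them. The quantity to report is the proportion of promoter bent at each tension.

1. Measure each labelled promoter off the origami before assigning any peaks. Run this free duplex alone and with each protein mixture, using the buffer, concentrations and burst criteria of the clamp series. This is the decisive control, because background that needs both protein and origami is invisible in protein-free clamps.

2. Record the duplex's unbent and bent peak positions for every combination. A real bent complex can have a middling efficiency, so position alone never justifies rejecting a peak.

3. Measure a clamp with a severed spring, with and without protein. This separates the influence of the frame from that of tension.

4. Classify the intervening events. Treat them as carrier-associated if they are missing from duplexes but persist in clamps across promoters, protein mixtures and forces, zero included. If duplexes show them, or they respond systematically to load or TFIIA, do not constrain their area. Investigate dye behaviour, an intermediate or rapid exchange, which needs dwell times no longer than roughly one burst.

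5. For carrier-associated events, estimate a Gaussian's position, width and area from normalised histograms whose outer peaks are well resolved. Overlap makes the estimate less certain. Repeat this for each new construct, since the cause is unknown and values may not transfer.

6. Fit protein-free data with one Gaussian. Fit protein-containing clamp data with two state Gaussians plus the middle one at its fixed area. An unconstrained area can take counts from real states, and a missing component can skew them.

7. Report f = A_bent/(A_bent + A_unbent). Including a background fraction m as bent raises f by m(1 − f). For example, m = 0.10 makes a true 10% read as 19%.

8. Examine residuals in every condition and repeat the fits across a plausible range of fixed areas, because conclusions should not hinge on that choice. Document the controls and list the middle component as background, never as a state occupancy.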